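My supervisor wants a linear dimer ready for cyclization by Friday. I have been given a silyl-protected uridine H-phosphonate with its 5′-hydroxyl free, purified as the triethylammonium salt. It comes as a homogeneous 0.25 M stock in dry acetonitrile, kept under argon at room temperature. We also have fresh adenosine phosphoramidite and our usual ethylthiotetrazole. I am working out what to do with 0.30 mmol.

An isolated, detritylated triethylammonium salt makes me pause, because some hardly dissolve in acetonitrile. Those can couple badly despite changes of activator, and the remedy is to put them through dichloroacetic acid and pyridine anyway. This bottle, however, holds a solution in the very solvent I need, at two and a half times the working concentration. There is no solubility problem for the treatment to solve, so I will run an ordinary activated coupling.

The full batch takes 1.2 mL of stock, 0.39 mmol of amidite and our normal charge of ethylthiotetrazole, with enough dry acetonitrile to reach 3 mL. Dissolving does not guarantee reacting, so I will try a small fraction first, as I would with any unfamiliar building block. Its phosphorus spectrum before oxidation should contain a phosphite triester at roughly 140 ppm alongside the H-phosphonate at roughly 0–6 ppm.

If it does, I will couple the remainder, give it half an hour with 3 equivalents of tert-butyl hydroperoxide, and then quench and detritylate in the normal way.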